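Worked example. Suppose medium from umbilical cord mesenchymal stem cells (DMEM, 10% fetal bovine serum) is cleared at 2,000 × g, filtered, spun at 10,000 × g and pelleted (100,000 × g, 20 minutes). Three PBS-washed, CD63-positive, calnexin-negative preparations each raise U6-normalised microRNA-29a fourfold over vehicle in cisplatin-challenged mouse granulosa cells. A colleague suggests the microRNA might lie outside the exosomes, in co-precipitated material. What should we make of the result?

The colleague's suggestion has a real basis, because microRNA in culture medium also travels with proteins and lipoproteins, and neither CD63 nor the absence of calnexin shows where the RNA sits. To explain the result, however, such carriers would have to survive the preparation and supply most of the rise in the recipient cells.

This protocol works against them. Small Argonaute complexes sediment far more slowly than vesicles, so a 20-minute spin should collect only a few percent of them, as a rough estimate, and washing reduces that further. Most lipoproteins float or barely sediment, while filtration and the 10,000 × g spin remove large aggregates. No precipitating polymer is used. Some smaller aggregates will remain, but they would also need to protect the RNA and bring it into cells. They are a possible contributor and an unlikely main explanation.

The serum matters more to attribution. Unless it was depleted, it supplies bovine vesicles that pellet alongside the human ones, and miR-29a is too conserved for routine PCR to establish its species. A vehicle control does not account for this. Serum particles would have to reproduce much of the fourfold rise to change the interpretation, which can be checked with unconditioned complete medium processed identically.

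The cells could also make more of their own miR-29a in response to treatment. That would leave the increase real but change its mechanism, and measuring the primary transcript would help distinguish induction from transfer.

The result supports the conclusion that these exosome-enriched preparations raise miR-29a in cisplatin-challenged granulosa cells, most plausibly through their vesicles. Co-precipitation is not a good reason to discard it. The stronger claim that stem cells package and deliver the microRNA needs the medium control, a check for induction, and RNA that resists protease plus RNase until detergent is added.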